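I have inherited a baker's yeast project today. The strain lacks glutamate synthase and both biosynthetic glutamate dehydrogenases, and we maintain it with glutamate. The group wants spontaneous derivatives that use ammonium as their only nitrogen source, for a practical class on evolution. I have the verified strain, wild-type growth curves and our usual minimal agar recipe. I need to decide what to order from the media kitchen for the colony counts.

Suppressor counts reflect which mutants can grow at the substrate concentration supplied, and a makeshift route may need several times more than the native one. My likeliest candidate is the remaining, degradative glutamate dehydrogenase running backwards. Simply leaving out glutamate could starve the very mutants I want.

I will therefore order agar with one, two, five and ten times our usual ammonium, dropping any level the wild type cannot tolerate. The approach rests on a bacterial bypass, so this series must tell me whether it carries over to yeast. Each plate gets about 10⁷ washed cells and at least eight days at 30°C. An osmotically matched plate will check for salt effects.

If nothing appears, I will use up any remaining room to raise ammonium before plating more cells, and record the range with the negative result.

Otherwise I will sequence early and late colonies, checking depth for amplifications. Then I will rebuild the mutations separately and together, measure growth against ammonium beside the wild type, and reselect with the candidate enzyme deleted.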